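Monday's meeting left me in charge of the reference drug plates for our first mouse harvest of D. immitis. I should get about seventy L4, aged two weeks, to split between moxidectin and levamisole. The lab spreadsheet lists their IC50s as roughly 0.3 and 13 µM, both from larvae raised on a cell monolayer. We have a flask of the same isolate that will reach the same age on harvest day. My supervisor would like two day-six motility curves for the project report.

The main thing to settle is how high to dose. Those spreadsheet values describe larvae that wriggle well but reach only about half the length they would in a mouse. They are probably fragile, and properly developed L4 can withstand much more drug. Plates built around 0.3 and 13 µM might give me no paralysis at all.

1. I will aim for a ceiling 300–1,000 times each listed IC50, subject to solubility. For moxidectin I anticipate a midpoint in the tens of micromolar, so I need at least 100 µM. Levamisole may do nothing even at 100 µM, and its ceiling works out at about 4 mM or more.

2. With five larvae per condition, I can afford a vehicle and six doses for each drug. Moxidectin gets 0.3, 3, 10, 30, 60 and 100 µM. Levamisole gets 13, 100, 400, 1,000, 2,000 and 4,000 µM. Any spare larvae can go into 200 µM moxidectin, provided it stays in solution.

3. This week I will try the upper doses in complete medium without worms and drop any that precipitate. Each control will contain its series' highest solvent level. Moxidectin dissolves poorly, so the report must say that concentrations are nominal.

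4. Larvae from the flask will be dosed in parallel. I will photograph both sets to compare body length and completeness of moulting.

5. On day six, I will model percentage immotile against concentration C using bottom + (top − bottom) × C/(IC50 + C). Should the counts stay under 50%, my answer is simply that the IC50 exceeds the top usable dose. Should they cross 50% without levelling off, the estimate is approximate.

These expectations have a slim basis, and the levamisole range is exploratory, so the parallel plates are my check on each shift. I will also tell my supervisor that a large moxidectin value is no proof of resistance, since the drug can still reduce larval numbers in mice.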